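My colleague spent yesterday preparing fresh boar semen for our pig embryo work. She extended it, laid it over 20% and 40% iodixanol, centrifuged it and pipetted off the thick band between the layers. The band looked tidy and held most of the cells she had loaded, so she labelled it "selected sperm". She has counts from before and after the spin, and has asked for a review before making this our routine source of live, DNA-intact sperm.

The counts show that she recovered sperm, but say nothing about selection. With stallion semen, dead and DNA-fragmented cells rest on 40% iodixanol together with intact ones, so a tidy band can be no better than the input. Her tube lacks a layer between the densities of those populations. For stallions, that layer is about 30% (1.163 g/ml). The figure has limited support even in horses, and she must establish the boar value herself.

I recommend the following revision.

1. Measure DNA fragmentation, viability, motility and morphology in fresh, gel-free semen.
2. Spin portions over individual iodixanol layers spanning 20–60%. The lowest concentration beyond which passage stops falling becomes the cushion.
3. Assay cells above and below lighter layers. Identify the concentration that holds up intact sperm but lets damaged ones through, since this choice matters most. Also find a top layer that good sperm sink through.
4. Make the solutions from 60% stock and isotonic buffer. If the horse values hold, use stock and buffer at 2:1 for a 40% cushion and 1:2 for a 20% top layer.
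5. Bring the semen to the separating concentration. For 30%, dilute it 1:1 with warm extender and mix the result 1:1 with stock.
6. Build a 15 ml tube with 2 ml of cushion, 2 ml of sample and 2 ml of top layer, in that order.
7. Centrifuge at room temperature for 20 minutes at 1,000 × g.
8. Lift off the surface cells, then recover the band directly under the top layer. Keep the cushion band separate.
9. Repeat the initial assays on each band. Find recovery by multiplying band volume by concentration and dividing by the number loaded.

She should expect a thinner band than yesterday's. It deserves the label "selected" once it outperforms the starting semen and the damage shows up on the cushion. Any benefit to embryo production needs its own check.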